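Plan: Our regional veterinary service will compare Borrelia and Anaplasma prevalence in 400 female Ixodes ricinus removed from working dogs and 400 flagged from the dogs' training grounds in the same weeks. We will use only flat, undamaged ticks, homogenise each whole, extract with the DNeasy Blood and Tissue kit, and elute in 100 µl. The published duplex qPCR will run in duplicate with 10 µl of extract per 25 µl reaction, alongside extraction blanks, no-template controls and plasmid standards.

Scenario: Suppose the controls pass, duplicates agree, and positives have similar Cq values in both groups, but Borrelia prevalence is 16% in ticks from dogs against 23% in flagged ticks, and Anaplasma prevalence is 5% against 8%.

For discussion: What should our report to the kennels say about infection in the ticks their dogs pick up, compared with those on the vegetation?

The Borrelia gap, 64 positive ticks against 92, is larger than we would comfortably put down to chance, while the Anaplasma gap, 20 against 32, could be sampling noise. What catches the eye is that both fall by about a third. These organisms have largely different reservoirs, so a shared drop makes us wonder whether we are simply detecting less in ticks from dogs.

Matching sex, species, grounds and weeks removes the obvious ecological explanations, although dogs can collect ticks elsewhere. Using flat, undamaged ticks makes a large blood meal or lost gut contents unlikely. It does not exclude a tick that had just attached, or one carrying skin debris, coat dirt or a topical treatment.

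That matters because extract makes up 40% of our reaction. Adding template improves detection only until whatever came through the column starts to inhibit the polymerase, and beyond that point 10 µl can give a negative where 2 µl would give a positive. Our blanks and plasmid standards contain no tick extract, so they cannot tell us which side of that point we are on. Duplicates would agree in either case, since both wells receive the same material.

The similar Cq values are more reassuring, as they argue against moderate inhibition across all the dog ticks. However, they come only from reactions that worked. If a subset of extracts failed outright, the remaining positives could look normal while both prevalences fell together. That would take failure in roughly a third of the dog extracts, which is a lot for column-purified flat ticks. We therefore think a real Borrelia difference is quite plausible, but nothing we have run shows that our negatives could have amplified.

What would show that they could? Assays can differ in their sensitivity to the same inhibitor, so one sequence amplifying would not clear the others in that well. The check has to use the Borrelia and Anaplasma targets themselves. Laboratories report mixed results on inhibition in ticks taken from hosts, so this is a risk to test in our own extracts.

We should hold the comparison and spike the stored negatives from both groups with both plasmid standards at the original 10 µl of extract, counting outright failures and delays separately for each target. Any affected extract should be retested in duplicate at 2 µl, with a parallel spiked well to confirm that amplification has recovered, before we recalculate prevalence. Only a gap that survives this should be reported as a difference between the ticks.

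Meanwhile, we can tell the kennels that their dogs pick up ticks carrying both organisms, that our figures may be underestimates, and that we cannot yet say those ticks are less often infected than the ones on vegetation.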